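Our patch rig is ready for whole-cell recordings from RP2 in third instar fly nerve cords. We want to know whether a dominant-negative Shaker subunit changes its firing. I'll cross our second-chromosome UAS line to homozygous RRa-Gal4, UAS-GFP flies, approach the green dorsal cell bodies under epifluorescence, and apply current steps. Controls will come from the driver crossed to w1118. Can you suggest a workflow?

Most people would patch green cells in those first-generation larvae, but they would probably be recording aCC. At third instar, RP2 usually needs two driver-GFP chromosomes to show up.

Establish your UAS insertion in a driver-homozygous background, then mate those flies to the driver stock. Record from their offspring, with two-copy controls replacing the w1118 outcross.

Not every lab sees this dependence, so check your preparations. Find the green RP2 soma behind aCC, and confirm in fillets that labeling extends beyond muscle 1 to muscles 2, 9 and 10.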